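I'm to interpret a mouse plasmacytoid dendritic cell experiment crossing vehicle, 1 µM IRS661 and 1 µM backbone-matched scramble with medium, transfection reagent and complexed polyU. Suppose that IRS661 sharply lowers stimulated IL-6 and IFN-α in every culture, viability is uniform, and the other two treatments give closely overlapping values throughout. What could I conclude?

People will ask whether the antagonist just kills the cells, but uniform viability answers that.

I'm more interested in the use of one added molecule as the zero for another, since any activity it has would be misassigned. The conventional 15-mer control does this. It can provoke both cytokines alone and lift polyU-driven IL-6, making IRS661 look stronger, while seeming inert on agonist-driven IFN-α.

For my reference to mislead me, it would have to depart from vehicle somewhere. Here it would agree on both cytokines, with and without agonist, at the working dose, which is just what qualifies a control.

I could conclude that IRS661 inhibits both responses in a sequence-dependent way. I'd subtract the unstimulated baseline and report inhibition as one minus the antagonist-to-vehicle ratio.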